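Inject B16F10 cells that pellet gray to white

B16F10 melanoma cells that pellet black give smaller tumors at day 12 than cells that pellet gray to white. This holds for at least one stock, grown in DMEM with 10% FBS and injected intradermally at 2 × 10^5 viable cells into young adult female C57BL/6 mice. It is easy to read a black pellet as normal for melanoma cells and a pale one as suspect, but that choice costs you tumor size. Pale cells also reportedly induce vitiligo better when tumors are combined with anti-CD4 treatment and resection.

Cultures at about 80–100% confluence give black pellets and have dendritic cells, while sparser cultures pellet pale. Overgrowth is the likely explanation for both the darkening and the poor tumors, whether through crowding itself or through spent medium.

Harvest before cultures pass 80% confluence, a ceiling of about 6 × 10^6 cells per 10 cm dish, and inject cells that pellet gray to white. A workable routine is to split first at 50–60% confluence, seed 1.5 × 10^6 cells in 8 mL per 10 cm dish, and passage 3–5 times after thawing before use. Never exceed 80%, which means splitting about daily. Require at least 95% viability for injection.

Pale cells do not guarantee uniform results. Tumors typically span 5–15 mm in diameter on day 12, and only 60–80% of mice depigment in the vitiligo model. Tumors that are too small or too large reportedly impair vitiligo induction, so for that purpose only, exclude mice with day 12 tumors outside 5–15 mm.

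By default, do not inject a black culture, even if its viability is good. The first thing to try is a fresh thaw, which costs a vial and 3–5 passages. Whether sparse replating restores tumor formation is unproven.

The color rule is also unproven for other stocks, media, doses and injection routes, but keep cultures sparse there as a precaution. If your stock pellets black even when sparse, go by confluence instead.

If you need to use darkened cultures, first inject equal viable numbers of dark and pale cells into about five mice each, and compare tumors on days 4 and 12. If dark cells give smaller tumors, keep the rule. If they match across repeat batches, relax it for your system.

Otherwise, look at the pellet before every injection. Use it if it is gray to white and passes the viability count, and thaw a new vial if it has turned black.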